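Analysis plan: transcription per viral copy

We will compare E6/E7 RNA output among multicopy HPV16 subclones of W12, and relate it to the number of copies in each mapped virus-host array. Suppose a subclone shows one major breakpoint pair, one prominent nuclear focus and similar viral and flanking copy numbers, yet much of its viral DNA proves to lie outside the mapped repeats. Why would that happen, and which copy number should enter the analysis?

Virus-only tandem arrays coexist with alternating arrays in W12 subclones despite those signs. Why they escape notice is untested: they may have just two host junctions and a faint or merged focus, or occupy few cells.

We will identify arrangements by fiber-FISH, scoring all virus-positive fibers without treating their proportions as shares. Shares will come from a single-cutter Southern blot of the sequenced passage, with a separate non-cutter digest for episomes. We will enter total copies multiplied by the junction bands' signal fraction as the approximate array size, and list the remaining copies separately.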